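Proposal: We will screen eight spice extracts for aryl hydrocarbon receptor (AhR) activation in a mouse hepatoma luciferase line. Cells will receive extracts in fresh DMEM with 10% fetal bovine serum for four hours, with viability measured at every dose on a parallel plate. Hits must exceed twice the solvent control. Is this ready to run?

Review: Toxicity is the obvious concern with spices, but the parallel plate covers it. I am less sure that the control is unstimulated. Wherever a preparation furnishes its own activator, part of the response is spent before dosing. In brain slices, cutting probably releases neurotensin, drawing its receptors into neurons and leaving an added drug less to do.

Here the medium may be the activator, and real hits could miss your threshold. In human HepG2 reporters, dark-stored DMEM can read 200–300 times above phosphate-buffered saline (PBS), with bovine serum suppressing this unpredictably. For your line, that is only a suspicion.

Please first compare vehicle wells in your medium, PBS and pure adult human serum on several days, with and without the antagonist CH-223191 at 10 µM. If medium gives a high signal that the antagonist reduces, screen in PBS and repeat key comparisons in human serum, since the fluid can reverse rankings.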